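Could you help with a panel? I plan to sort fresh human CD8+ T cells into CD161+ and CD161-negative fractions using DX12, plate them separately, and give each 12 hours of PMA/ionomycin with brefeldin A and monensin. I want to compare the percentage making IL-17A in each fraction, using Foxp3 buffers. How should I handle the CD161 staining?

Pairing a subset marker with strong activation makes me check when the marker is read. If treatment hides a label before cells are classified, responders land in the wrong group. PMA/ionomycin does this to surface CD161, apparently through internalization, which is why mixed cultures classified afterwards need DX12 added after permeabilization.

That error requires the classification to follow the stimulus. Yours happens at the sorter, and from then on each cell's well records its original identity, whatever becomes of its CD161.

So use an ordinary surface stain. Label the fresh, live cells for viability, CD3, CD8 and CD161, then sort and stimulate. Afterwards, apply viability dye, fix, permeabilize and stain IL-17A. Report the producers as a percentage of all live cells in each sorted fraction.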